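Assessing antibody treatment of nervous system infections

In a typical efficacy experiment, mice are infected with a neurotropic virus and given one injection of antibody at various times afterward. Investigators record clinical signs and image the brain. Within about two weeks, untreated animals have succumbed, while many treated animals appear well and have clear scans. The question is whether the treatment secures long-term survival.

Answering it requires following every survivor for months, with repeated imaging of the inoculation site, spine and brain. Early counts can greatly exaggerate success because one dose may simply postpone disease, even in immunocompetent animals. Virus can rebound two to three weeks after dosing, and deaths can occur more than two months after infection. Compare final survival separately for each dosing time. Earlier treatment usually protects better, although there are tentative signs of exceptions. Results differ among laboratories, so verify durability and timing with your own virus, antibody and dose.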